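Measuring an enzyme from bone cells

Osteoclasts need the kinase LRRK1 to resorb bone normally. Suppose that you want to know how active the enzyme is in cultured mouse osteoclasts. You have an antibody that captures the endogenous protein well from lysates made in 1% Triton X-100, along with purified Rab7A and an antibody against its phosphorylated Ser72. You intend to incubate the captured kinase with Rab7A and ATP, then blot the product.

Make fresh lysates in 0.3% (w/v) CHAPS. LRRK1 captured from Triton has low activity even when recovery is normal, so a strong band on the beads can conceal an underestimate. CHAPS keeps activity closer to that of recombinant enzyme, as does the more expensive 1% digitonin.

Lyse on ice, immunoprecipitate in the cold and wash without Triton. Incubate the beads with 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate for 30 minutes at 30 °C. From the blot, calculate specific activity as (phospho-Rab7A / total Rab7A) / LRRK1 signal.

Evidence for this sensitivity is limited and concerns overexpressed protein. Establish its size in osteoclasts by lysing matched cultures in each detergent and assaying them beside recombinant LRRK1. Good recovery with poor activity should make you question the detergent before the biology.

The choice changes if you simply blot the cells' own phospho-Rab7A. Triton suits that purpose, since CHAPS and digitonin extract only about half as much Rab7A. Never compare those raw signals across detergents.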